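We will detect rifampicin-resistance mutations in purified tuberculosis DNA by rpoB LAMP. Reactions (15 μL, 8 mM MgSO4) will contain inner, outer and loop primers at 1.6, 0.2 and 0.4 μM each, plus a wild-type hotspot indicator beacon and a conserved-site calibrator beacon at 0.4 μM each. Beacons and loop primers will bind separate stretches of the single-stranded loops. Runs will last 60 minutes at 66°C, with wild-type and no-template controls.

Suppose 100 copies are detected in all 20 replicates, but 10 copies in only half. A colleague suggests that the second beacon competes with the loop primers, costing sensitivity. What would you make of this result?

Let's start with what ten copies have to do. Sampling alone won't explain the misses, because an average of ten leaves far fewer than one tube in a thousand empty. But LAMP must first invade the template and build a self-priming dumbbell, and not every copy manages that, especially in GC-rich tuberculosis DNA. If half our tubes fail at ten copies, each copy has roughly a 7% chance of starting a detectable reaction. The same chance predicts about 99.9% detection at 100 copies, so ordinary inefficient initiation fits both results.

Now we can draw the loops and test our colleague's idea. Competition would be a real concern if a beacon overlapped a loop primer's site, but ours bind separate stretches. Loop primers also mainly accelerate amplification after the dumbbells have formed, and the number of loops then grows enormously. A bound beacon could slow an advancing polymerase a little, but this enzyme displaces strands, and beacon binding is reversible at 66°C. To lose half our positives that way, the delay would have to push them beyond 60 minutes, when loop-primed reactions commonly appear in roughly 15 to 40. That seems unlikely, although positives crowding the end of the run would make us reconsider. Nor will another 0.4 μM of oligonucleotide tie up much of our 8 mM magnesium.

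So we should read this as a normal LAMP detection limit, with reliable detection at 100 copies and a 95% limit somewhere between 10 and 100, roughly 40 to 50 on our simple model. It gives us no evidence that the second beacon costs sensitivity. We can keep both beacons, test intermediate inputs such as 25, 50 and 75 copies to refine the limit, and make resistance calls only when the calibrator is positive.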